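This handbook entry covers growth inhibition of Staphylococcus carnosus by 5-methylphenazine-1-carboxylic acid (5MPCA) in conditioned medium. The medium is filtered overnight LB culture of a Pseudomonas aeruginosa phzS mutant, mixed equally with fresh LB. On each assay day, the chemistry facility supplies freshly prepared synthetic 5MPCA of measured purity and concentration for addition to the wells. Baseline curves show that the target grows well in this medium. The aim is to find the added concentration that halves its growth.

Run a standard dose-response assay. A phzS mutant becomes a problem when its supernatant is expected to provide the 5MPCA, since overnight cultures may contain very little. In that case, one would turn to E. coli carrying phzA-G, phzM and phzS with a late frameshift. Here the dose comes from a measured synthetic stock, so no producer strain is needed.

1. Use one pool of conditioned medium throughout each experiment. This keeps nutrients and secreted products equal in all wells.
2. Check unspiked medium by positive-mode LC-MS at m/z 239.0815. Reports on what these mutants release are inconsistent, so record your own background level.
3. Prepare twofold dilutions of the stock immediately before use, keeping the solvent concentration constant. Prompt use matters because 5MPCA spontaneously forms red derivatives.
4. Include solvent-only wells to define full growth. Add uninoculated wells at every dose, because colored products can contribute to absorbance.
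5. Keep reducing conditions uniform, because reduction raises activity. If you use 5 mM dithiothreitol, add it to the controls too, after confirming that the target tolerates it.
6. Inoculate all test wells from one culture at the same density, since inoculum size can shift apparent potency.
7. Incubate with shaking and record optical density. Good aeration matters because the activity depends on oxygen.
8. Subtract the matching blanks and divide by growth in the solvent control at a fixed time. Fit a dose-response curve to find the concentration giving half of control growth.
9. Repeat on separate days with fresh stock to estimate variability. Report the result as the starting concentration of added 5MPCA in this medium, since derivatives formed during incubation may contribute.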